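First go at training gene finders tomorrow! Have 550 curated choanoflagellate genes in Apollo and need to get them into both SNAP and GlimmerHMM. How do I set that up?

Export the genes from Apollo as GFF3, along with the matching genome FASTA, and make one clean set to feed both programs. Keep one isoform per gene, drop near duplicates, and translate with gffread to check for complete CDSs without internal stops. Set aside about 100 genes at random for testing and 75 for tuning.

For SNAP, convert the CDS features to ZFF, for example with agat_convert_sp_gff2zff.pl. Run fathom with -validate and fix any errors, then with -categorize 250, then with -export 250 -plus on uni.ann and uni.dna. Run forge on export.ann and export.dna, and build the model with hmm-assembler.pl. That 250 is the flank length. Flanks train the intergenic model, and longer ones can lower SNAP's exon accuracy. Your best length may differ, so repeat with 500 and 1000, keeping the same genes.

For GlimmerHMM, give trainGlimmerHMM a multi-FASTA and an exon file listing sequence name, start and end for each coding exon, with a blank line between genes. It may prefer a different flank, so try each export.dna with coordinates from its export.ann, where everything is on the plus strand. Check a few by hand, including the stop codons.

Predict on the scaffolds and compare CDS coordinates within the tuning genes using gffcompare. Pick each program's flank by exon accuracy, then score the test genes once. Scores near zero usually mean a naming or coordinate error. Once you're happy, retrain on all 550 and run on the repeat-masked genome. If accuracy stays mediocre, try AUGUSTUS with RNA-seq hints.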